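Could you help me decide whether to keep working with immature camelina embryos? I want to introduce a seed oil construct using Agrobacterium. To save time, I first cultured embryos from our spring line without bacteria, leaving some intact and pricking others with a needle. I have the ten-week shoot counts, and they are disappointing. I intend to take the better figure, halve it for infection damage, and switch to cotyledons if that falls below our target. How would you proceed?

That halved figure could make you abandon a usable explant. In these embryos, inoculation after pricking can give two to three times as many shoots as pricking alone, even though inoculating intact embryos does little. Your counts are therefore no upper limit.

Pre-culture mid-walking-stick embryos for three days. Set up untreated, inoculated, pricked, pricked and inoculated, and pricked and mock-inoculated groups, each with at least three dishes of 20. If embryos are scarce, fill the pricked and inoculated dishes first.

Prick each hypocotyl three to five times, inoculate immediately by your intended procedure, and co-cultivate for 48 hours at 21°C in darkness. Then give every group 150 mg/L Timentin and no hygromycin. At ten weeks, calculate adventitious shoots per starting embryo for each dish. Judge the explant by the mean of the combined treatment, with no deduction for infection.

Evidence for the increase is thin and limited to one line, so let your own dishes decide. The mock group will show whether media and handling explain it. Measure transgenic recovery under selection separately.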